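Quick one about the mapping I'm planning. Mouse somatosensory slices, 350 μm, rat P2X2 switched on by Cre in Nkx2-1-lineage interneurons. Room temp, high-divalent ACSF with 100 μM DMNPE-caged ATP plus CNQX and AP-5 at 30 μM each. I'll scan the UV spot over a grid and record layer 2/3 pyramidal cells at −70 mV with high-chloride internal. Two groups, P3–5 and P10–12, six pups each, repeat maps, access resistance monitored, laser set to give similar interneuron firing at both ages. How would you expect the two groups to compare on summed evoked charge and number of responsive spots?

Let's follow the signal from the flash. Released ATP opens P2X2 on Nkx2-1-lineage interneurons, they fire, and their GABA synapses give inward currents at −70 mV with our high-chloride internal. Because we set the chloride gradient, the developmental shift in GABA reversal largely drops out. With firing matched, we are mostly comparing how many interneurons connect and how strongly.

At P3–5, layer 2/3 pyramidal cells have only just arrived or are still settling, with small dendrites and few inhibitory synapses. By P10–12, interneuron axons have branched extensively, and both perisomatic and dendritic contacts have multiplied. Younger currents decay more slowly, which adds charge per event, but that is unlikely to offset the much sparser connectivity.

We should ask whether ATP could also act on native receptors and give us responses unrelated to the targeted cells. To change the comparison, those would have to be flash-locked, widespread and comparable to the synaptic charge. Native ATP-gated currents in cortical neurons are generally small beside those from overexpressed P2X2. A direct current would cluster around the recorded cell, while glial P2Y responses would be slower and poorly timed. CNQX and AP-5 block glutamatergic relays, and high divalents further limit indirect firing. Native receptors are therefore unlikely to shape these maps, and a Cre-negative slice at each age would confirm that.

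Spontaneous inhibitory events also become more frequent with age and could inflate the older maps. They won't recur at the same spot and latency, though, so our repeat maps should separate them from evoked input.

We should expect clearly greater summed charge and more responsive spots at P10–12, plausibly severalfold in charge as a rough estimate. The P3–5 maps should be sparse and weak, with some cells showing little input, and the older maps denser and strongest in and around layer 2/3.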